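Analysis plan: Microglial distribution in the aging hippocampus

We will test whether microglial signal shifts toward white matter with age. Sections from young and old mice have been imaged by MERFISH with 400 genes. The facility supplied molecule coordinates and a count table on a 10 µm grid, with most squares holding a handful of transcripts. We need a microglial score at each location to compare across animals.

A handful of transcripts per square is probably too few for microglial genes to covary. Independent component analysis could then yield a "microglial score" tracking just one gene.

We will therefore regrid at 10, 20, 30, 40, 60 and 90 µm, apply sctransform, and extract 100 components per grid. Contributors are genes with within-component loading z-scores of magnitude 3 or more. We will adopt a width safely above the upturn in one-contributor components, provisionally 40 µm, where microglia can still be unmixed from their neighbors. Ages will be compared only on a component carrying several coherent microglial markers.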